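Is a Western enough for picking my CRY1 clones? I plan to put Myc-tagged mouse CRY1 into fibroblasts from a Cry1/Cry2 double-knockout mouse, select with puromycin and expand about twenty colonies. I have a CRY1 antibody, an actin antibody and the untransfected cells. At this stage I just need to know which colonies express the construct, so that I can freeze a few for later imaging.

The usual approach is to keep clones with more CRY1 than their parent, and its flaw is that it can reject working lines when the host makes CRY1 of its own. In MDA-MB-231 cells, for instance, a line expressing tagged CRY1 can have a weakened endogenous band and less total CRY1 than the parent, even with its targets repressed.

Your fibroblasts come from a knockout, however. They have no endogenous CRY1 to lose and no parental level to fall below. Any specific CRY1 band comes from your construct, so the ordinary Western answers your question.

1. Expand each colony into two wells, one for lysis and one to keep growing. Grow the untransfected cells alongside them.
2. Harvest the wells at similar density, lyse with protease inhibitors and measure the protein concentration.
3. Load equal amounts of protein, with a size marker and a lane of untransfected lysate on each gel. That lane shows which bands are antibody background.
4. Transfer, then probe for CRY1 and actin. Use an exposure that leaves the bands unsaturated.
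5. Look for a band at the size expected for CRY1 plus your tag that is absent from the untransfected lane. Score clones with that band as expressing.
6. Divide each CRY1 signal by the actin signal in the same lane, and record the ratio so that you can choose a convenient expression level for imaging.
7. Discard colonies that have a normal actin band but no specific CRY1 band. Surviving puromycin does not by itself show that they make your protein.

Expand a few of the clones with a clear specific band, label them with their relative expression, and freeze them at early passage.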